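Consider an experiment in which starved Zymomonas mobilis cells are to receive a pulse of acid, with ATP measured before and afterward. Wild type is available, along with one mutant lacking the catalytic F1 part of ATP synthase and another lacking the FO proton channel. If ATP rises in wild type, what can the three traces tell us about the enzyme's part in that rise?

Whole-cell ATP changes reflect every route that makes or consumes ATP. Write the wild-type rise as W = S + B, where S is the synthase's contribution and B is the net effect of everything else. A mutant's change is M. Then W − M = S + (B − M), which equals S only if M equals B.

In starved ZM4, the F1 deletion shows no rise after acid, while the FO deletion clearly does. Their values of M differ, so they cannot both equal B.

Probing a mutant's other routes requires a stimulus that needs no synthase, and glucose provides one. The F1 deletion's fold rise after glucose is weak, whereas the FO deletion's resembles wild type. But fold rise equals 1 + gain/baseline, so either a small gain or a high baseline could reduce it.

Hence, starve all strains identically, pulse parallel portions with 5 mM glucose, and compare absolute ATP per biomass before and after. A smaller gain to a lower level flags an impaired blank. A normal gain does not show that M equals B after acid.

The default that follows is to subtract neither mutant, give S no number, and describe a rise lost without F1 as consistent with synthase activity.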